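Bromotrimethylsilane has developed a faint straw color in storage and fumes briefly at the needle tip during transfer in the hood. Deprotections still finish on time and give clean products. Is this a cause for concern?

No, both are normal for bromotrimethylsilane. The straw color usually comes from a trace of bromine formed on exposure to air and light, and the fuming is HBr produced when the reagent meets humid air. Clean deprotections that finish on time are the best evidence that it is fine, so keep using it without redistilling.

Store it tightly closed under nitrogen or argon, away from light, at the temperature on the label. If it is kept cold, let it warm before opening. Use a dry, locking syringe and rinse it promptly in the hood, since HBr corrodes needles. Check the cap or septum occasionally, because the vapor attacks rubber.

I'd replace the bottle if it turns deep orange or brown, becomes cloudy, or reactions start needing more time or reagent.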